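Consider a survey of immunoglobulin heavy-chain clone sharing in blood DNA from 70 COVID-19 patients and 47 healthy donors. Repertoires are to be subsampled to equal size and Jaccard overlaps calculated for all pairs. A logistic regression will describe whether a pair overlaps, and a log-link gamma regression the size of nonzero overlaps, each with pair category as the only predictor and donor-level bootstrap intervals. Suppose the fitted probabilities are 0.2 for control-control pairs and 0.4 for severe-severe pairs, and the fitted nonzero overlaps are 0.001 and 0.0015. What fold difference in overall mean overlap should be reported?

It helps to follow one rearranged heavy-chain gene into your table. It sits in a circulating B cell, perhaps one that has recently divided in response to infection. After the draw, that cell cools, waits in the tube and may be spun and transferred. Its transcription changes within minutes to hours, but its rearranged DNA stays the same, and it undergoes no meaningful clonal expansion or further mutation. Fragile plasmablasts could be lost during a long wait before cell separation, but that would need to be substantial and unequal between groups to distort the comparison, and nothing you describe suggests it. The sequence you read should still represent the clone that was in the blood.

Once extracted, amplified and sequenced, the molecule faces subsampling at the same depth as every other repertoire. If it survives and finds a match in another donor, that pair enters the nonzero part of your model. Could choosing a gamma distribution there create the group difference? With pair category as the only predictor, the fitted gamma mean for each category is simply its arithmetic mean of nonzero overlaps, even if the distribution fits poorly. The logistic model likewise returns the observed fraction of overlapping pairs. A wrong distributional shape could spoil model-based standard errors, but your intervals come from resampling donors, which also accounts for each donor appearing in many pairs.

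You can therefore multiply the two parts. The overall mean overlap is 0.2 × 0.001 = 0.0002 for control-control pairs and 0.4 × 0.0015 = 0.0006 for severe-severe pairs. Report a threefold higher mean overlap in severe-severe pairs, made up of a twofold higher probability of any sharing and a 1.5-fold larger overlap when sharing occurs. Take its interval by refitting both parts and recalculating that ratio within each donor bootstrap sample.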